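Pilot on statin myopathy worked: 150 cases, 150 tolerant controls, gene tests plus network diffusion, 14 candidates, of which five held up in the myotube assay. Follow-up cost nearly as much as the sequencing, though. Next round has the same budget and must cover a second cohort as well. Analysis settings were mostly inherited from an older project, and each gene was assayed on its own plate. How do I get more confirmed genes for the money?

Your best saving is probably the plate layout. Test several genes per 96-well plate with shared controls, randomized positions, and vehicle and statin wells for each. Screen at one moderately toxic dose, reserving dose curves and independent knockdown reagents for hits. First check that this format recovers your five confirmed genes.

Before picking candidates, revisit the inherited settings, which costs only computing time. If you use HotNet2 on rare-variant p-values, start with the input list, since 50 or 100 genes can let in many false candidates. Try giving heat only to genes with FDR below 0.5, or the top 20 if fewer pass. Vary the frequency cutoff, variant filters, network and diffusion strength, and favor genes that stay highly ranked and beat a degree-matched null. Don't tune to the five hits, since that would overfit.

Meta-analyze both cohorts and assay genes supported by both first. If money remains tight, targeted sequencing of the second cohort may be cheaper, but it sacrifices discovery outside the panel.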